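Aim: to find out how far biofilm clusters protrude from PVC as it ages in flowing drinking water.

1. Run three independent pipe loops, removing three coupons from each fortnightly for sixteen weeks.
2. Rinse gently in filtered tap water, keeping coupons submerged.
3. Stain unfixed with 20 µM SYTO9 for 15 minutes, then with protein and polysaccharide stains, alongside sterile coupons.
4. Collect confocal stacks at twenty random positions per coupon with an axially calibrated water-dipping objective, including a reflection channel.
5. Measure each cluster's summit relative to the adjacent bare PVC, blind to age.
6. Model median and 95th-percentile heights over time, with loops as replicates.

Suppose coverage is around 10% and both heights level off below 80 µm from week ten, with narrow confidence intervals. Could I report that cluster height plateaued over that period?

A plateau can come from the biofilm or from a ceiling in the measurement, so we should ask whether anything here would stop a taller cluster from looking taller. The obvious candidate is limited penetration of stain and light into dense material. However, a dipping objective views the coupon from the water side, where the summit is the first thing both dye and light reach. Our baseline is adjacent bare PVC, so a dim cluster interior would not shorten the measured height.

Can we trust that baseline? At around 10% coverage, plenty of exposed surface remains, and reflection locates it without relying on staining. Sterile coupons reveal fluorescence or dye binding from the plastic itself. Axial calibration and water immersion address depth distortion, while 80 µm is far inside the usual working distance of a dipping objective.

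We might also worry about shrinking the clusters or missing their tops. They stay submerged and unfixed, which avoids drying and fixation collapse, and the protein and polysaccharide stains reveal matrix that SYTO9 alone could miss. Gentle rinsing is unlikely to remove much that withstood pipe flow. Flexible structures may sit differently in still water, so these are heights as imaged, but that gives us no particular reason to expect a false plateau.

Could sampling hide continued growth? New small clusters might hold the median down while older ones grow, but the 95th percentile levels off too. Each date provides 180 fields across three independent loops, and weeks ten to sixteen give four dates. Narrow intervals at the loop level therefore limit how much continuing rise we could have missed.

I'm fairly confident that the risk of an artificial ceiling is low, so we can report it as planned: median and 95th-percentile cluster heights plateaued below 80 µm from weeks ten to sixteen under these conditions. That describes the population of clusters, within which individuals may still grow and slough.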